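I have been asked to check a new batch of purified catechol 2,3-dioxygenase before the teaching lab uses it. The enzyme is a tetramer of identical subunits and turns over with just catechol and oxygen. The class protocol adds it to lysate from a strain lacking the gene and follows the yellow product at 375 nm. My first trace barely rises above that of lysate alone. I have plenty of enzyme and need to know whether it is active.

My instinct is to add more enzyme. Is there any reason that could mislead me?

It could if the lysate were supplying the partner proteins of a multicomponent oxygenase. In those assays, surplus oxygenase can lower the total rate, probably by tying up scarce partners such as the coupling protein, and a good preparation can look dead. There I would start near 0.1 mg per mg of lysate protein and titrate.

This enzyme, however, needs only catechol and oxygen. It takes no reductase, ferredoxin or coupling protein from the lysate, so the added molecules have no partners to compete for. That dose limit does not apply, and adding more is the right response to a faint trace.

I will keep the lysate and catechol constant and try two, five and ten times the present amount of enzyme. I will take the initial slopes, subtract the slope for lysate alone and convert absorbance to product formed. Dividing by the enzyme mass, within the range where rate is proportional to dose, will give the specific activity.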